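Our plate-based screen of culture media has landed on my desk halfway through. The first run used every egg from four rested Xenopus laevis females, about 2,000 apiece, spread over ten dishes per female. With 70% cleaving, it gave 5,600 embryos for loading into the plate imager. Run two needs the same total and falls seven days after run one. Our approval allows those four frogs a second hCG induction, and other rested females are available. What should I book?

My first instinct is to expect small clutches and put out fewer dishes, but that would waste eggs. A female's ovary has oocytes at all stages, and she should lay roughly her previous number a week later. I will keep ten dishes for each frog.

What may slip is the share that fertilises. Using a cautious factor of 0.65, I get 0.65 × 0.70, or about 45% cleavage. The four frogs' 8,000 eggs would then give around 3,600 embryos, leaving me about 2,000 short. We already inseminate everything, so the remedy is more females. A rested one should contribute 2,000 × 0.70 = 1,400 embryos, which means booking at least two, with their own dishes.

Individual clutches can fail, so I will keep them separate and count divisions early. I am also less sure of the cleavage penalty than of the egg supply, and it could be smaller in our colony. Using one sperm preparation for all six frogs gives me a same-day comparison, and several cycles of records will give me our own factor.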